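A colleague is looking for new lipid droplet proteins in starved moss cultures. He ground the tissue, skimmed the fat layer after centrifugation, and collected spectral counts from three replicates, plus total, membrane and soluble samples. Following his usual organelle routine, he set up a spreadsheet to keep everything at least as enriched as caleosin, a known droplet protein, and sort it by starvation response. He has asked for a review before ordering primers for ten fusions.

Sort the spreadsheet by abundance in the droplet fraction, and remove the caleosin threshold. High abundance should be enough to earn a protein consideration.

In a crude fat layer, an authentic coat protein may be no more concentrated than in any control. Debris may dilute its share of the layer, while shed coat or leftover droplets may raise its share elsewhere, although these explanations are untested. Caleosin's ratio therefore cannot define a resident or show that the isolation failed. Accept the material if caleosin is abundant and staining reveals intact droplets.

Rebuild the sheet as follows.

1. Retain proteins with at least two peptides that appear in all three droplet replicates.
2. Divide each count by protein length, then by the sum of those quotients in that sample. Average the replicates.
3. Divide droplet abundance by each control's abundance separately, marking absences.
4. Accept any protein that is in the top 10% by abundance, is over tenfold enriched against any control, occurs only in droplets, is induced over fivefold, or has homology suggesting a lipid function.
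5. Put obvious contaminants aside and fill most of the ten slots from the top of the abundance ranking.
6. Settle close calls in favor of enrichment against all controls, but keep a few plentiful, unenriched proteins, particularly any resembling coat proteins.

The starvation sort should also go. It lifts scarce proteins that are poor prospects above residents whose transcripts barely change. Do not replace it with a hydrophobic anchor filter, since residents need not have an anchor.

This advice rests on narrow, retrospective algal evidence, so the cutoffs are provisional in moss. Compare every fusion with a neutral lipid stain and expect only a minority to match. If he uses a foreign host, a negative could reflect missing binding partners.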